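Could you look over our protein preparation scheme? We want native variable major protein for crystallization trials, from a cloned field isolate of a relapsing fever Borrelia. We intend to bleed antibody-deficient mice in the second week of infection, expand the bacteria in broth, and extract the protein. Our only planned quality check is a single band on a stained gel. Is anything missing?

You need evidence that the cells are all making the same Vmp. Different Vmps can be close enough in size to share a band, and starting from a clone does not ensure uniformity. In B. hermsii DAH, gene conversion replaces the expressed gene even where antibody is absent. After a heavy inoculum, day-10 cultures from SCID mice usually contain switched cells alongside the original type. Your isolate could well behave likewise.

Before committing to a schedule, PCR-amplify the vmp expression site from the starting stock, day-3 blood and second-week blood, each with and without broth expansion. Digest and sequence the products next to a defined blend of two serotypes, which sets your detection limit. Extra fragments or double peaks flag a mixture.

Should these appear only in the second week, see whether a day-3 bleed gives clean material in sufficient quantity. Try recloning if the stock shows them, or briefer expansion if only broth samples do. Because crystallization benefits from a uniform protein, look into recombinant Vmp too, and reserve native purification for cultures that pass typing.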